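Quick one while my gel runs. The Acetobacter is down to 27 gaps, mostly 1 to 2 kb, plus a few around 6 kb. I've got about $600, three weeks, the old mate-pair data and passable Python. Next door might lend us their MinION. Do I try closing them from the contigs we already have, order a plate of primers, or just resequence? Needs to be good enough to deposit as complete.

Borrow the MinION and resequence. Long reads should span even the 6 kb gaps, which are probably rRNA operons, while the short ones are probably insertion sequences. Primers, PCR and Sanger walking for 27 gaps would probably exceed $600.

- This week, confirm the loan and extract at least a microgram of high molecular weight DNA without vortexing or bead beating. If your strain makes cellulose, treat with cellulase first.
- Price the consumables today, because a new flow cell plus kit exceeds your budget. Ask to buy a share of a run, or a washed R10.4.1 cell and one rapid prep.
- Aim for 60 to 100x, roughly 200 to 400 Mb, with a read N50 above 10 kb. Basecall in super accuracy mode, assemble with Flye and polish with Medaka. If your old reads are Illumina, follow with Polypolish.
- Keep the last week and about $100 for PCR across doubtful joins.

If the loan or consumables look uncertain, send the DNA to a commercial nanopore bacterial genome service. That typically costs $100 to $200 and takes about a week, so it may even be the cheaper choice.

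Give the existing data an afternoon at most. If your assembler leaves overlaps, as Newbler can, BLAST 1,000 bases of each flank against all contigs to find bridging repeats. Accept local overlaps above 95% identity and trim any disagreeing repeat tip in favour of the flank, since that tip may belong to another locus. This or a gap filler may close some, but can put a repeat consensus where the individual copies differ. The mate pairs and your Python are more useful for checking the new assembly for clusters of wrong insert sizes or orientations.

To deposit as complete, you want every replicon closed, with no Ns and with reads spanning each repeat and circular junction. Acetobacter often carries several plasmids, and small ones can vanish during size selection or assembly, so check that all your old contigs are accounted for.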